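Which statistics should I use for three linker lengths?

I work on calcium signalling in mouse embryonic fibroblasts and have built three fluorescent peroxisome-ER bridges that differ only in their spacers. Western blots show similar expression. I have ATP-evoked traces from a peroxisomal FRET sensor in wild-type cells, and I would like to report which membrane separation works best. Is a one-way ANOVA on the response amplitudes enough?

That ANOVA compares constructs, but it cannot identify a best separation. Swapping spacers may change delivery to peroxisomes and move the organelles into a different region of ER. A western reveals neither. Your wild-type cells also retain ACBD5, whose contacts can cover for a weak bridge.

Make the experiment factorial. Run every bridge, plus a version that cannot bridge, with and without ACBD5 knockdown. Verify protein loss and increased resting peroxisome mobility. For each cell, record the fraction of bridge fluorescence on peroxisomes and their distance from the nucleus. Keep the range of peroxisomal fluorescence that all constructs share.

Then fit `response ~ construct * knockdown`, using independent transfections as replicates. The interaction asks whether the construct differences change when native contacts go. See whether it survives at similar targeting and position. Analyse baseline and peak too, since a lower start inflates amplitude.

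Claim a spacing effect only if electron microscopy shows different gaps with comparable targeting, position, contact extent and cytosolic responses. This advice rests on sparse HeLa evidence, so pilot it in your fibroblasts.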